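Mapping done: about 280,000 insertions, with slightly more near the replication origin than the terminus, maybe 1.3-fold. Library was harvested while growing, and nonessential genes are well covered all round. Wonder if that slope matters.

No, a 1.3-fold slope is what I'd expect from a growing library. Cells partway through replication carry more copies of the DNA near the origin, so those regions offer more targets for insertion and contribute more reads. With 280,000 insertions and good coverage of nonessential genes all round, I have no reason to remake or remap anything.

For fitness screens, I'll be comparing each mutant with its own time-zero abundance, so the starting bias largely cancels. A slope can reappear if the start and end samples are growing at different rates, but the usual correction handles that by subtracting a running median along the chromosome, about 251 genes wide in the standard RB-TnSeq pipeline. I'll keep that switched on, harvest replicates at a consistent growth stage and plot fitness against position for the first experiment to confirm that it comes out flat.

If I call essential genes from these data, I can use local insertion density as the baseline, so that short genes near the terminus aren't penalized for slightly thinner coverage. Otherwise, the library is ready. Next I'll make sure I have plenty of single-use aliquots frozen and start the screens, collecting a time-zero pellet from each thaw.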